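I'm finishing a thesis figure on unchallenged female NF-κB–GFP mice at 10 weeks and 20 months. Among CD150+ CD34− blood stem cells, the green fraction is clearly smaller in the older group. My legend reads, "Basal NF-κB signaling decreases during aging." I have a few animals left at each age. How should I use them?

Use them to test that legend, because signaling could actually be higher. Low-level activity may escape GFP detection, and highly active old stem cells may differentiate beyond your gate, though neither explanation is proven.

Prioritize fresh-cell measurements: phospho-p65 (Ser536) in pooled Lin− Sca-1+ c-Kit+ cells, plus stem cell Il6 mRNA and surface IL-6R and TLR4. Keep "decreases" only if these agree. Before explaining the green fraction, check eight-hour induction with LPS plus Pam3CSK4 and compare replating of GFP+ and GFP− stem cells at both ages. Intact induction with a widening GFP+ disadvantage supports exit.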